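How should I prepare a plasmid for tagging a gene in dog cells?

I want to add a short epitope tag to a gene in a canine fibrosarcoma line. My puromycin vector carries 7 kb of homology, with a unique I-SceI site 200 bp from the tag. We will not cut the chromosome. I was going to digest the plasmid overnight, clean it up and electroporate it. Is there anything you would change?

Best answer: Electroporate the donor as a circle, together with a plasmid expressing nuclear-localized I-SceI, so that it opens inside the cell. Digesting first can cost about two thirds of your resistant colonies per viable cell and may leave you without targeted clones. Also move the site about 1 kb from the tag, keeping homology on both sides, because changes near the break are often lost. This advice rests on one human line, and linearization often helps elsewhere, so compare both preparations in your dog cells at equal total DNA.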